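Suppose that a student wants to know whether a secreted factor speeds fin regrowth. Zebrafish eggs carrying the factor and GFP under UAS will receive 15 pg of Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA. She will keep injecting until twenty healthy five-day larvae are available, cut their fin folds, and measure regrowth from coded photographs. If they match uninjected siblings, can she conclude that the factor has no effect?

Observer bias is the familiar objection, but coding the photographs deals with it. Less obvious is that animals enter the assay only after enduring days of body-wide activator production. Whenever a tool harms its host, choosing healthy subjects favours those in which the tool is barely present. Her twenty larvae would probably have little driver, and hence little extra factor, so even a potent factor could appear inactive.

Here the filter is severe. At this dose, with transposase, ubiquitous Gal4-VPR is lethal to almost every embryo by day five, whereas QF-VPR spares most. For unknown reasons, Gal4's DNA-binding domain is far more toxic than QF's when each carries VPR. Injecting until the quota is filled merely collects the exceptions.

She should rebuild with QF-VPR and a QUAS responder, then test 1, 3, 7.5 and 15 pg with transposase, recording the fate of every embryo. Before interpreting regrowth, she should confirm that the healthy larvae are brightly fluorescent and actually overproduce the factor.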